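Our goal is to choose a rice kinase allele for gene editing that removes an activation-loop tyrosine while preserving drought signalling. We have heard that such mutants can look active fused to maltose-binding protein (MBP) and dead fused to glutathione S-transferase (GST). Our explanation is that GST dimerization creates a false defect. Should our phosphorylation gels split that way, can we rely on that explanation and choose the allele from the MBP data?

No, that explanation cannot support the choice. GST does dimerize, but whether this exaggerates a defect is unknown. In the known case, Arabidopsis SnRK2.6 Y182F, the mutant fails to rescue plants, so choosing from MBP would give the wrong answer. What to check in rice follows from how a band arises.

Assume that, early in the reaction, signal rises at the rate

r = c × E × a + b,

where c is detection sensitivity, E is the molar amount of enzyme, a is activity per mole of that preparation, and b is the background rate. Later the signal levels off, allowing a weak enzyme to resemble a strong one. You therefore need a short time course.

Assume also that a kinase-dead control shares the background, so its rate is b. Subtracting it leaves c × E × a. Using one gel and exposure equalizes c, and using equal molar amounts equalizes E. Both then cancel:

R = (mutant rate − kinase-dead rate) / (wild-type rate − kinase-dead rate) = a(mutant) / a(wild type).

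Reading R as a property of the mutation takes a further assumption, that construct and preparation affect mutant and wild type proportionally. A working wild type cannot establish this, so it is the step to test.

Measure R under both tags with sequence-verified constructs, separately for autophosphorylation and substrate phosphorylation, and repeat with fresh preparations. Agreement within preparation variation gives you a ratio to report. Reproducible disagreement shows construct dependence without identifying its cause. Try cleaving the tags and reassaying, remembering that altered folding can outlast the tag.

Finally, R contains no measurement of drought signalling. For that, express the allele from its native promoter in null rice beside a wild-type rescue at comparable protein levels. Treat an allele with split results as impaired, and commit to editing only after it rescues.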